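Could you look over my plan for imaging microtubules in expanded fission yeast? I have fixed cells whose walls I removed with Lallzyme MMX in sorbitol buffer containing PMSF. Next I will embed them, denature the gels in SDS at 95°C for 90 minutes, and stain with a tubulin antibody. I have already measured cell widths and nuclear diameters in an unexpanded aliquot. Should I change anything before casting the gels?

Go ahead as planned. PMSF becomes a concern when proteinase K is kept minimal to preserve a fluorescent protein's own signal, because Lallzyme's contaminating protease then appears to supply part of the homogenization. Your cells are homogenized by hot SDS, which does not rely on that contribution, and your signal comes from an antibody added afterward.

Embed the cells you have, denature, wash out the SDS, stain and expand. As usual, compare cell width and nuclear diameter with your unexpanded aliquot, and look for hourglass shapes that would indicate leftover wall.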